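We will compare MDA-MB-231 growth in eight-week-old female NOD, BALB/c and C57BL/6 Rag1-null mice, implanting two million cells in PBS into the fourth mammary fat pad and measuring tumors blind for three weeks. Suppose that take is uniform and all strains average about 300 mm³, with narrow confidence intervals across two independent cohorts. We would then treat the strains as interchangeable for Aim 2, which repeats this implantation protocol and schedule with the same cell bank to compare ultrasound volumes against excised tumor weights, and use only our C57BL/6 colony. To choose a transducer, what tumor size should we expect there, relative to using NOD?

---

The main reason to expect a strain difference is innate immunity. Rag1-null mice retain macrophages and NK cells, and NOD SIRPα binds human CD47 particularly well, so human cells can restrain phagocytosis more effectively in NOD than in C57BL/6 hosts. Without data, smaller tumors in C57BL/6 would be a reasonable concern. However, the proposed comparison measures the net effect of those differences directly. Uniform take and closely matched volumes in two cohorts would leave little room for a large effect under these conditions.

The next issue is whether that equality carries over. Two million cells might overwhelm local clearance and establish a protective environment where a small inoculum would fail, and differences could emerge with longer growth or at metastatic sites. Aim 2 keeps the dose, vehicle, site, cell bank and schedule, so none of those possibilities comes into play.

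Tumors also recruit stroma, accumulate fluid and can become necrotic as they grow, so equal volumes need not contain equal numbers of viable cancer cells. That matters little when comparing volume with wet weight, since all these components have densities near that of water. Any strain difference in skin or fat thickness should also be too small to alter the choice of probe.

A 300 mm³ sphere is about 8.3 mm across, and an elongated tumor of that volume might be 10 to 12 mm long. A linear array at roughly 25 to 40 MHz, with a field at least 15 mm wide and a usable depth of 12 to 15 mm, should accommodate it.

Given the supposed results, C57BL/6 tumors are very likely to match those in NOD, at about 300 mm³ or roughly 0.3 g at three weeks. The transducer can be chosen for that size, with no strain correction.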